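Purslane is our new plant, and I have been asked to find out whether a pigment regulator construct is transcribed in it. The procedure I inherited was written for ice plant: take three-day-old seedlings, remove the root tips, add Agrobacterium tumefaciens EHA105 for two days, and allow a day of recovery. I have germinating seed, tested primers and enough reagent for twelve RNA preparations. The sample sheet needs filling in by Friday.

I nearly wrote "root" on every line, because that is where I cut. Yet in young ice plant, this strain expresses mainly in cotyledons and leaves roots without detectable GUS staining, even though removing the tip improves the transformation rate. Cotyledons are the right harvest there. A wound can help without marking the place of expression, so root RNA could make my construct look dead.

Cotyledons are only my first guess for purslane, however. The ice plant evidence is narrow, and another species needs its own map.

Before spending any columns, I will infect a batch with intron-containing GUS, using our strain and promoter. The intron prevents bacteria from producing the stain. I will stain the seedlings whole and score cotyledons, hypocotyls and roots separately.

Then I will harvest only the organ that stains most reliably, blotting and freezing it immediately. Seedlings per pool will equal target mass divided by that organ's mass per seedling, within column capacity. Reference transcript, no-RT and plasmid controls will accompany the PCR.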